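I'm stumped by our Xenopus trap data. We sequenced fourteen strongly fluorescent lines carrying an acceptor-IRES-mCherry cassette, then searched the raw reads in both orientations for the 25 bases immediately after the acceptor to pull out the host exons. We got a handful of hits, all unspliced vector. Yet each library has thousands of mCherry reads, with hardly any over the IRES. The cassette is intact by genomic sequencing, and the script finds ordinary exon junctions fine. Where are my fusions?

My best bet is that host exons are splicing to a cryptic acceptor near the end of the IRES or the start of mCherry. That would remove your search sequence and most of the IRES while still allowing fluorescence.

Align the reads to the cassette with soft clipping, using bowtie2 --local, and view the clipped bases in IGV. A sharp rise in coverage just after an AG, with clipped sequence that differs between lines, would settle it. Those clips are your host exons. Rerun your script with the 25 bases after that point, map the adjoining sequence, and check that the fusion permits mCherry translation.

If coverage instead climbs gradually towards the poly(A) site, suspect 3′ bias from poly(A) selection of degraded RNA. Long endogenous transcripts will show the same slope, and random-primed, rRNA-depleted libraries are the fix. If coverage begins near mCherry without host clips, transcription may be starting inside the cassette under a nearby enhancer. There would then be no fusion, and you'd map the insertions from your genomic reads, if they cover the flanks, or by splinkerette PCR.

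Confirm a few candidates by RT-PCR, and use 5′ RACE on two bright lines if the alignments are ambiguous. Put the reverse primers inside mCherry for both, since IRES primers would miss the same transcripts your search did.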